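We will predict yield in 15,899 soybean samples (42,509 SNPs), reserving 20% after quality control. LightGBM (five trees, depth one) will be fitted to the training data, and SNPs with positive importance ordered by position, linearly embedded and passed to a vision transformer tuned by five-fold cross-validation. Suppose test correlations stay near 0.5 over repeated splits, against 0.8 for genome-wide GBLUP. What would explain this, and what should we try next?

Let's count what reaches the transformer. A tree of depth one makes one split on one SNP, and only SNPs used in splits receive positive importance. Five trees therefore select at most five of our 42,509 markers. We may get fewer, because with a small learning rate successive trees can keep choosing the same SNP or its close neighbours.

Such severe selection works when a few features carry most of the signal. Soybean yield instead depends on many small effects across the genome. A handful of markers tagging maturity loci or population structure could plausibly give a correlation of 0.5, but GBLUP also sums the small effects and captures detailed relatedness. Squaring the correlations, we are comparing roughly 25% of variance with 64%. Five markers in mostly inbred lines define only about 32 genotype classes, and the best any network can do is predict each class's mean.

We could also suspect the transformer itself. It was developed for large image collections with rich local structure, and about 12,700 training samples might leave it behind GBLUP even with good inputs. But that is ample data for learning a few dozen means, so architecture and tuning are unlikely to explain the present gap.

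The likeliest explanation is that the LightGBM step discards most of the predictive information. We should count the selected SNPs and fit ridge regression to exactly those, using the same splits. A result near 0.5 would locate the loss in selection. Then we should use hundreds or thousands of trees with feature subsampling, tune the retained set over hundreds to thousands of markers, and include an LD-pruned or full panel embedded in patches. Selection should be repeated inside each cross-validation fold. We can expect much of the gap to close, although the transformer may still not beat GBLUP's 0.8.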